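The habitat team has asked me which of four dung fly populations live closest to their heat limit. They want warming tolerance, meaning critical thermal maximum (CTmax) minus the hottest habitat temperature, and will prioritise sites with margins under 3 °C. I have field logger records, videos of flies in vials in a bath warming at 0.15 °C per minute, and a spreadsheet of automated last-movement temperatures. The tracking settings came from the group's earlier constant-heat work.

Every degree of error in CTmax goes straight into the margin, so I need sound absolute values. Those settings may have scored constant-heat knockdown early by missing weak twitches, but that does not make my margins cautious. On a ramp, false detections after coma probably outweigh the missed twitches. Multiplying rate by delay, a bubble 20 minutes late adds 3 °C. A true margin of 2 °C would read as 5 °C, and a vulnerable site would drop off the list.

First, I will put dead dung flies and empty vials through the entire ramp to learn whether noise increases as the water warms. Their maximum binned signal will give me a threshold for this species and assay.

Second, I will pool activity into roughly 15-second bins, take off that threshold, and turn negative totals into zeros.

Third, I will draw each fly's activity against measured temperature, looking for a peak and then a fall into coma. Wherever the endpoint comes much later, I will watch what actually moved. Nearly identical endpoints will send me looking for a common artifact or the end of the file.

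Fourth, and most important, I will score flies from every population myself. Automated minus manual values will give the sign and size of the bias, and I will test for method and method-by-population effects. Even if the ranking survives, a uniform offset could carry sites across the 3 °C line.

Fifth, I will find the last midline crossing, using the body centre both by eye and in software, and report how many flies never cross. Sixth, I will compare total distance. Both could show population differences that last movement overlooks.

Only then will I subtract habitat temperatures. The grounds for expecting upward bias are limited, so I cannot borrow a correction from another rig. If the team needs figures sooner, I will give a provisional ranking and warn that the margins are more likely too wide than too narrow.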